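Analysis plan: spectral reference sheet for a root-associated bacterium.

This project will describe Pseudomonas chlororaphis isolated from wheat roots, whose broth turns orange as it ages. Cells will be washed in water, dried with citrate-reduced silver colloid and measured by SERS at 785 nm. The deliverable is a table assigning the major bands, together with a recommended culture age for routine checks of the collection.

Assignments will consider the organism's phenazine pigments alongside nucleobases. Drying appears to release cell contents, so a secreted compound could dominate even thoroughly washed samples. Broth colour will not guide assignment or harvest, because pigment accumulated outside cells need not reflect what remains inside.

The expectation comes from limited evidence in P. aeruginosa, where pyocyanin can dominate late exponential spectra and be negligible in coloured stationary cultures. Neither the effect nor its timing will be assumed here.

1. We will establish a growth curve from a fixed inoculum and harvest early exponential, late exponential and stationary cells, in triplicate on three days.
2. We will adjust harvests to optical density 0.3 and confirm by plating, since normalisation cannot correct competition for silver.
3. We will compare complete spectra with phenazine and nucleobase standards on the same colloid.
4. We will measure blank colloid, sterile medium, filtered final wash and undried cell–colloid supernatant. Bands confined to dried cells will support release during drying.

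The recommended age will be one that reproducibly shows the required bands.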